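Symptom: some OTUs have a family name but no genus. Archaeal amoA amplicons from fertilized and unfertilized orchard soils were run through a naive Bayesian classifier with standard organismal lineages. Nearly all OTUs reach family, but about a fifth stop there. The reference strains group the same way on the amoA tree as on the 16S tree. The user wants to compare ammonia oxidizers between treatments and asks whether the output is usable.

Keep the standard lineages and proceed. Labels need rebuilding when gene clades cut across organismal taxa, as in nrfA, where votes split among phyla and many OTUs stop at Bacteria. Prefixing each rank with the clade helps in that case. Here the two trees agree, so it would add little. Missing genus calls more likely reflect short reads or sparse references. Report those OTUs at family level, retain them in the treatment comparison, and place any important ones on the tree to see whether they have a close named relative.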